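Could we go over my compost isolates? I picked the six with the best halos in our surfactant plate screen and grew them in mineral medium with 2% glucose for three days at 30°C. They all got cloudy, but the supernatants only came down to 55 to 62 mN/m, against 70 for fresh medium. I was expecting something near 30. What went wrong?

Most likely they made only a little surfactant in that broth. Plate screens can detect amounts too small to lower surface tension much, and some strains produce far more on surfaces. Readings near 30 mN/m need an effective surfactant at or above its critical micelle concentration.

I'd suspect the medium first. With 2% glucose, a weakly buffered culture can turn acidic, which suppresses production, and surfactin starts precipitating at around pH 5 and is lost with the pellet. Check the spent broth's pH. If it is below 6, adjust some whole culture to pH 8, mix, spin and remeasure. A fall in tension means the product was there. Next time, use 50 to 100 mM phosphate at pH 7.

Timing comes next, since rhamnolipids accumulate mainly after nitrogen runs out. Compare glucose with 2% glycerol, using about 2 g/L sodium nitrate as the nitrogen source, plus trace elements. Shake 50 mL in 250 mL flasks at 200 rpm and sample on days 1, 2, 3, 5 and 7, ideally alongside a known producer.

If readings stay high, wash growth off the screening agar with a little water, spin, and test against a wash of uninoculated agar. Activity there points to surface-dependent production. Either way, rescreen more of your positives directly in broth by drop collapse, including those with modest halos. Halo width partly reflects how far a surfactant travels, so your six may not be the most active producers.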